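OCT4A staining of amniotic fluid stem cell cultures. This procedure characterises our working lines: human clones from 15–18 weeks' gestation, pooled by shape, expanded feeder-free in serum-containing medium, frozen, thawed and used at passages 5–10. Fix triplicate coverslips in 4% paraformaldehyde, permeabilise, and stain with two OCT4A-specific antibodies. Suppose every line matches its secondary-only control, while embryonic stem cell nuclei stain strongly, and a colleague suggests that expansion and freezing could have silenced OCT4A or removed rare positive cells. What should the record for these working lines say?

Strong nuclear staining in the embryonic stem cells shows that the fixation, permeabilisation and antibodies can reveal OCT4A where it is present. Against that control, two isoform-specific antibodies giving only background on triplicate coverslips from every line make a convincing negative.

Could expansion or freezing have silenced the gene or removed a rare positive population? Either is possible, since culture selects for cells that grow well and can alter their expression. It would matter if the record made a claim about fresh amniotic fluid or newly isolated clones. This record, however, describes the working lines, and expansion, freezing and thawing are part of how those lines are made. The cells stained at passages 5–10 are the same material that goes into experiments. Whether their ancestors never expressed OCT4A or lost it along the way, the result for these cells is the same. The colleague's suggestion concerns their history, and no further staining is needed to complete this characterisation.

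The record should read: "OCT4A protein was not detected by immunostaining in any working amniotic fluid stem cell line at passages 5–10, after feeder-free expansion in serum-containing medium, freezing and thawing. With both OCT4A-specific antibodies, triplicate coverslips were indistinguishable from secondary-only controls, while embryonic stem cell nuclei stained strongly. The working lines are OCT4A-negative."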